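If cells grow better with protein-loaded nanodisks than with buffer, most people would thank the protein. With mouse blood progenitors, they would be partly wrong. These small lipid-protein carriers raise cell numbers even when empty, and the reason is unknown. A comparison with nothing measures the whole package, and cannot tell you which component did the work.

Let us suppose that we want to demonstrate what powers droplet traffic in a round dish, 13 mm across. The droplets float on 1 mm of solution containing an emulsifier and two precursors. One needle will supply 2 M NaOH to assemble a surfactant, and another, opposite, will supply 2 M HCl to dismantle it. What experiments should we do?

Our package contains a surfactant switch and two heavy streams of reagent. The switch answers to the protein, and the streams to the disks. If we merely turn on the needles and watch the surface move away from the base, we shall overstate what the surfactant does.

Indeed, at this depth, opposed molar feeds can set up twin vortices when no surfactant can form. The direction of flow is no signature of Marangoni driving.

So we run the full recipe, then withhold each precursor in turn, with the same feeds and depth. We ask two questions of every film: does the liquid circulate, and do the droplets cluster? Expect circulation to persist and clustering to vanish. Buoyancy might explain the former, but heat and salt gradients remain too. To test it, match the densities of feeds and bath using an additive with little surface activity, which should weaken a buoyant flow. Either way, we report circulation and clustering separately, crediting the surfactant only with what changes when it cannot form.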